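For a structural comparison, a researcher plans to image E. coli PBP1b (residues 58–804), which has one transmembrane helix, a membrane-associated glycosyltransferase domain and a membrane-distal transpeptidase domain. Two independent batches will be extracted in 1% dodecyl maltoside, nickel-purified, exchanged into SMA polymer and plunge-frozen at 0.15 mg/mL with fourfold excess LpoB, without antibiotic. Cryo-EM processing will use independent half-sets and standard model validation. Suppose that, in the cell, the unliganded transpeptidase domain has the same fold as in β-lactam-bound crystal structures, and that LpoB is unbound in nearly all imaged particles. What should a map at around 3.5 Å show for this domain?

Let's imagine we finish with a wrong transpeptidase model, even though both batches agree and the half-maps and validation look good. We would need an error shared by every particle set, and the obvious shared step is the passage through detergent into SMA. Reproducibility cannot tell us whether that changed the protein.

So where does the polymer act? It wraps the transmembrane helix and the hydrophobic face of the glycosyltransferase domain, along with any remaining lipid. The transpeptidase domain is a compact, soluble fold several nanometres away. To change our answer, SMA would have to repack that domain's core in most particles. It could plausibly perturb membrane-facing loops or shift the angle between domains, but remodelling the distant fold is unlikely. Dodecyl maltoside is similarly mild toward such a domain.

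We should also consider freezing. At 0.15 mg/mL, particles may collect at the air-water interface, adopt preferred orientations or become partly damaged. That could cost us resolution or smear the density in one direction, which a single global resolution figure can hide. It would be very unlikely to give us a different, well-resolved fold with sensible side chains, and directional resolution and local map quality would reveal it. The free LpoB mostly adds background, since it is small and, by our assumption, rarely bound.

At around 3.5 Å, then, we should see the familiar penicillin-binding fold, with its central β-sheet flanked by helices, closely superimposable on the β-lactam-bound crystal structures when we align that domain alone. As a rough estimate, the core backbone should agree to about 1 Å. The catalytic Ser510 should have no acyl adduct, and the averaged map should show no convincing LpoB density. Some active-site loops and side chains may be weaker or slightly shifted without antibiotic, and the interdomain angle may differ, but the fold should be the same.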